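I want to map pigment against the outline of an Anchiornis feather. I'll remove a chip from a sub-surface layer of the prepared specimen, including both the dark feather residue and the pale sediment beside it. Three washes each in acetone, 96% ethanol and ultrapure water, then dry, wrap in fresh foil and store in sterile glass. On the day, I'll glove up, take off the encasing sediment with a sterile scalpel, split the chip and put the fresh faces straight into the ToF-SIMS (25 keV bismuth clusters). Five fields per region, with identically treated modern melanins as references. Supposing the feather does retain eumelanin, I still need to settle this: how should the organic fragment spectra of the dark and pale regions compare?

Following the pigment from the rock, the first place you could lose it is in the washes. Eumelanin is cross-linked and insoluble in all three solvents, so it should stay while soluble contaminants leave. Burial may have stripped some functional groups, but that should alter peak ratios without erasing the pattern. Loose particles could reach the pale region, though splitting afterwards exposes faces that were neither washed nor scraped.

Those faces matter because ToF-SIMS samples only the top few nanometres. Glove residue or an airborne film could make both regions look alike, but it would have to cover most of a surface that goes straight into vacuum, which is unlikely.

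At ionization, mineral and organic surfaces give different yields, and sediment organics can produce some of the same small fragments. That will affect the intensity ratio, but is unlikely to reproduce the whole melanin pattern.

Expect the dark region to resemble your eumelanin references in negative mode, with carbon and carbon–nitrogen fragments around m/z 50, 66, 73, 74, 97, 98, 121 and 122. The pale region should show much weaker, differently proportioned organic peaks and dominant silicate-related ions. Mapped together, the melanin fragments should follow the feather's outline.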